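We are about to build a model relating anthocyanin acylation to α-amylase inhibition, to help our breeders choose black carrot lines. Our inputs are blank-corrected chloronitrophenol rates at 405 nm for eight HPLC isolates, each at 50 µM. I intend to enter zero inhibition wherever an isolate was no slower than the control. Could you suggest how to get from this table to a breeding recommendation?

Each entry reflects both how fast product forms and how it registers at 405 nm. Black carrot isolates, acylated or otherwise, can push the apparent rate up enough to cover real inhibition, even after enzyme-free subtraction. Your zeros could thus steer breeders away from useful lines.

Remeasure those isolates by single-injection calorimetry before modeling. Warm 1 mM substrate (S0) to 37 °C with 100 µM isolate, deliver enzyme to roughly 5 nM, and let the reaction finish. Run an isolate-free control too. Integrate baseline-corrected power P to get heat so far, Q, and overall heat, Qtot, which should be similar across runs. Compare velocities, S0 × P/Qtot, at matching substrate levels, S0 × (1 − Q/Qtot).

Next, repeat at your original 50 µM to rule out a dose effect. If inhibition there shows only in the heat signal, rank all eight calorimetrically and model those ranks.

Don't presume that acylation helps. Labs disagree about black carrot's potency even by calorimetry, and masking may not occur everywhere. Check your isolates' concentrations and test cyanidin-3-glucoside beside them with the same enzyme, substrate and pH.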